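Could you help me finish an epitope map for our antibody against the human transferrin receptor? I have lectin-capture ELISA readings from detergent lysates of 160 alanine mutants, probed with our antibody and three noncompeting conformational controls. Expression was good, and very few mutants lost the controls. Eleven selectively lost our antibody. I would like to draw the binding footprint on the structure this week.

First confirm that those eleven are folded, because mutants that keep control binding in lysates can lose it in cells.

1. Repeat the panel, including ELISA passes, by flow cytometry on fixed, permeabilized cells.
2. In each format, flag possible misfolding when all four antibodies fall below 50% of wild type after mock subtraction.
3. Among unflagged mutants, require binding below 25% for yours and above 75% for controls.
4. Mark format-dependent residues as unresolved, since neither assay is definitive, and inspect the structure for residues that support the site from behind.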